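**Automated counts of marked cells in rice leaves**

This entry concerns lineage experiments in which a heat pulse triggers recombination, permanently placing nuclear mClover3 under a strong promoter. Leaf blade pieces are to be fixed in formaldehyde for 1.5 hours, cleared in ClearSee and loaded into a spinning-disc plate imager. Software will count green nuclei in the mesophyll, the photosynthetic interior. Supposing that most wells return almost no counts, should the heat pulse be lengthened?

Nuclear mClover3 is hard to detect in rice leaf mesophyll after brief fixation and ClearSee, although the same treatment leaves mTurquoise2, mKOκ and tdTomato bright. Software cannot distinguish a marked nucleus that has gone dim from an unmarked one, so low counts here do not show that recombination failed. Lowering the detection threshold risks counting autofluorescence.

**Remedy.** Start again with fresh leaves, adding surface scraping and doubling the fixation.

1. Scrape the upper surface two or three times with a razor. This removes the epidermis and some mesophyll, so confirm that the layer to be counted remains.
2. Fix 5 mm pieces for three hours under vacuum at room temperature in freshly made 4% formaldehyde with 0.1% Silwet L-77. Cycle the vacuum five times at first, then every 15 minutes.
3. Give two one-minute washes in phosphate-buffered saline.
4. Rock in ClearSee for at least four days, renewing it every one to three days.

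This gives strong signal in rice mesophyll, without guaranteeing that every marked nucleus is retained. Set the threshold using identically processed wild type, and recount with the heat pulse unchanged.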